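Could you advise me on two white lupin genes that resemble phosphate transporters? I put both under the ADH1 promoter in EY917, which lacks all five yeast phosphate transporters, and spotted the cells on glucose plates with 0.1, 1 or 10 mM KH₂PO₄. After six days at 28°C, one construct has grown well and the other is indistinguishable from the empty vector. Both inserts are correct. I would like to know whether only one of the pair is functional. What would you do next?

Your first gene complements, but the second may import too little phosphate to support growth unaided. Retest it with 1 mM glycerol-3-phosphate (G3P), which provides basal growth so that a small contribution can show.

1. Pour your series again, including zero phosphate and balancing potassium with KCl. Make each plate with and without 1 mM G3P, added filter-sterilized after cooling.
2. Grow selective precultures with 1 mM G3P to an OD₆₀₀ of 1, wash, and starve of phosphorus for four hours.
3. Spot 5 µL of tenfold dilutions from an OD₆₀₀ of 0.5, always including empty-vector mutant, known-transporter and wild-type controls.
4. Read G3P plates around day three and the rest through day six.

Look for growth beyond the empty vector on the same plate. It suggests weak transport only if the advantage depends on phosphate.

Experience with this supplement is limited, so confirm higher growth and phosphorus per dry mass in three biological replicates in liquid with 1 mM of each source. Proof requires radiolabeled uptake, and function in lupin needs its own test.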